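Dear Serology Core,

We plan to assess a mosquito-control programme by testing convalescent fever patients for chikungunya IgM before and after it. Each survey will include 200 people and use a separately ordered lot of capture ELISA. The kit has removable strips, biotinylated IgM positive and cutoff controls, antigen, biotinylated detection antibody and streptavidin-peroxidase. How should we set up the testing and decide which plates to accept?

Dear colleagues,

Your hoped-for result is a loss of signal, and your controls exercise only some of the steps that produce it. In any such design, a breakdown in an unchecked step can pass for success.

Biotinylated IgM sticks to the plate and binds streptavidin without help from antigen or detection antibody. Patients' IgM needs both. If either is weak in your second lot, cases will vanish from plates that meet the insert's criteria, and the programme will get the credit.

Please accept a plate's negatives only when an independent, confirmed chikungunya IgM serum reads positive on it. Reserve enough aliquots of one reliably weak positive, and of a negative serum, to cover both surveys. Check each lot on arrival with the same 8 to 10 known sera, spanning negative, weak and strong. Chart the weak serum's optical density and ratio to cutoff by run and lot, with limits at three standard deviations either side of the mean of repeated good runs. Whenever it fails to read positive, reject the plate and retest.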